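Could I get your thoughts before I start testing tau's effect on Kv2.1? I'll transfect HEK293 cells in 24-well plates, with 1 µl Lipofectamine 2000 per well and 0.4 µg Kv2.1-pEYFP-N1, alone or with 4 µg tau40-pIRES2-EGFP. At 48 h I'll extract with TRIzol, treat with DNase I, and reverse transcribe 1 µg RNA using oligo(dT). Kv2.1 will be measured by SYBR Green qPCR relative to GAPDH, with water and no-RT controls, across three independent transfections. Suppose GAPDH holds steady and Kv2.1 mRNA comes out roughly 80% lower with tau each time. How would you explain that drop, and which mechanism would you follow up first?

The Kv2.1 message you measure comes from plasmid that must be packaged by lipid, enter cells, reach the nucleus and be transcribed. Your conditions already differ at packaging. Kv2.1 alone has 0.4 µg DNA per microlitre of Lipofectamine, a normal ratio, while the tau condition has 4.4 µg, eleven times as much. That is far beyond what this amount of lipid normally carries efficiently. Much of the DNA will remain free or in poorly delivered, negatively charged complexes, and leave with the medium.

Kv2.1 makes up only one eleventh of that mixture. If the lipid delivered the same total mass in both conditions, Kv2.1 delivery would fall by roughly 90%. Expression need not scale exactly, but this is easily enough to explain your 80%. Plasmid that does reach the nucleus also faces a tenfold excess of another CMV promoter, which may add competition for transcription machinery.

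Nothing downstream corrects for this. GAPDH comes from every cell, transfected or not, so it stays steady when delivery fails. DNase and the no-RT controls address plasmid carryover into the qPCR, but say nothing about uptake. Three transfections would simply repeat the same imbalance.

I would attribute the drop to reduced Kv2.1 plasmid delivery, possibly with promoter competition, and follow that up before any tau mechanism. Replace the tau plasmid with 4 µg of empty pIRES2-EGFP, and I expect you will see a similar fall. Then test tau at a constant total of about 0.8 µg DNA with 2 µl lipid, for example 0.4 µg Kv2.1 plus 0.4 µg of tau plasmid, empty vector or mixtures of the two. Green fluorescence will not readily confirm equal delivery because EGFP and EYFP overlap, so use a small amount of a separate reporter. Only a drop that persists against the matched vector would justify studying transcription or mRNA stability.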